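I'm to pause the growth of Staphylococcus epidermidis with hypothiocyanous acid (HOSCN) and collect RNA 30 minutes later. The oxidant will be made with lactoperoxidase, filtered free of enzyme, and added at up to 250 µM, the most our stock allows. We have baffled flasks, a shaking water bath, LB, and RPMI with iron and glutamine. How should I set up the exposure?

The obvious fear is that lactoperoxidase will keep making oxidant in the flask, but filtration takes care of that.

I'm less comfortable with my urge to pick a medium from its ingredient list. RPMI has little reduced thiol, so it seems likely to spare the oxidant. Yet changing a medium changes dozens of possible reactants, along with the physiology of the cells, and an argument from one ingredient can get the net effect backwards. With my dose capped, a wrong choice could leave no stall within reach, and I might call the species resistant.

That risk is real in its relative, S. aureus COL, which is more sensitive to HOSCN in LB than in supplemented RPMI. About 135–250 µM holds it back for one to two hours in LB, while 250 µM does little in RPMI. Nobody knows why, so for S. epidermidis this is only a suspicion.

I'll start with three independent LB cultures, split at OD540 0.5, and give them 0, 95, 135, 175 and 250 µM, matching volumes with buffer. Alongside, I'll run RPMI cultures with and without the top dose from the same batch. After four hours of growth readings, I'll choose the medium and dose that give a recoverable delay longer than 30 minutes, provided viable counts at harvest haven't dropped below their starting value.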